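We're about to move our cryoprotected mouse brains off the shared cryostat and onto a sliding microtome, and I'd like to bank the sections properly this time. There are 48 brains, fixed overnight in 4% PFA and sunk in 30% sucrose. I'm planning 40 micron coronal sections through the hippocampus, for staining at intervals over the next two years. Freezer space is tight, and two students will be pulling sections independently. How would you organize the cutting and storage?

I'd cut each brain as a 1-in-6 series and store the sections free-floating in antifreeze at minus 20°C, one series per tube. The hippocampus spans roughly 3 mm, so each tube gets 12 or 13 sections spaced 240 microns apart, enough for one staining panel. That makes 288 tubes, which fit in three 100-place boxes.

- For cutting, notch one hemisphere away from your region of interest, freeze the brain onto a level sucrose platform with dry ice, and collect from about 0.9 to 4.0 mm behind bregma. Shattering means the block is too cold, and smearing means it's too warm. Practice on a spare brain first.
- Collect in rotation into six wells, starting at a random one, and log any lost section while skipping its well. Mix experimental groups across cutting days.
- Store in 2 mL screw-cap tubes with about 1.5 mL of 30% ethylene glycol and 30% glycerol in phosphate buffer, which stays liquid. Use printed freezer labels and a freezer without automatic defrost.
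- Arrange boxes by series, so that one experiment means opening one box. Give each student two series, and keep two in reserve, ideally in another freezer.
- Have the students take whole series and record the brain, series, date and stain in a shared sheet. Picking out the nicest sections ruins the sampling for everyone else.

If you expect more than six panels, cut 1-in-12, which doubles the tubes and gives about six sections each, fine for surveys but thin for stereology. Sealed 24-well plates make sections easier to see, but take more room and can leak or dry out.

At six to eight brains a day, the cutting will take a couple of weeks, so keep waiting brains at 4°C in sucrose with 0.02% azide, or freeze them for longer delays. Save the end trimmings for antibody tests, and wash sections at least three times for ten minutes in PBS before staining.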